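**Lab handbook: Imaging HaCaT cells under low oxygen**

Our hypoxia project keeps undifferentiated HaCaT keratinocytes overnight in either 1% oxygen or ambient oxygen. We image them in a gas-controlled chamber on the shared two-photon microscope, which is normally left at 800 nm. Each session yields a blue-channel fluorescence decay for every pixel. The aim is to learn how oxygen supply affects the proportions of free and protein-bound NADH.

Most people would first leave the laser where it is, fit two exponentials, and call the slow one bound NADH. In these cells, that also counts keratin, which glows in the same band with a lifetime around 1.5 ns. The fit can look perfect while understating the free-to-bound ratio. Mitochondrial masking is unreliable because the signals overlap in the image.

1. **Retune to 720–750 nm and detect at 450–470 nm.** This matters most, since keratin interference grows quickly from about 780 nm and can dominate near 800 nm. If you add FAD, try 900 nm with detection above 510 nm, but validate those settings first.

2. **Scan standards from 725 to 810 nm.** Use NADH, keratin, and the two mixed, so you can see where keratin takes over on our system.

3. **Repeat the scan on HaCaT cells and fibroblasts.** Fibroblasts lack keratin, so a drift toward 1.5 ns confined to HaCaT cells implicates it. Keep one wavelength below that drift for the whole project.

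4. **Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response.** Do not rely on a third term to extract keratin, because its lifetime lies within the bound NADH range.

5. **Compare histograms of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).** It reproduces better than the separate parameters. Keratin still contributes to it and to a₁/a₂, so always call that ratio "apparent."

6. **Blot for keratin at both oxygen levels.** A change in abundance could imitate a metabolic response.

7. **When possible, knock down keratin 5 or 14, with non-targeting siRNA in parallel.** A drop in τm warns that interference persists at your chosen wavelength. Never use the drop as a correction, since knockdown may disturb metabolism, pH, or viscosity.

These recommendations rest largely on solutions and monolayers. Repeat the scans before moving to stratified cultures.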